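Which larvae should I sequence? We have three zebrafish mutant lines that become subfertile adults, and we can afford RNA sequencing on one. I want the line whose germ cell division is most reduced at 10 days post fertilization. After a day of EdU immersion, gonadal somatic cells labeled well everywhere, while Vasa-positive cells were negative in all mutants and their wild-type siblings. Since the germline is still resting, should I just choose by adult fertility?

Best answer: Measure again before choosing. EdU immersion can leave multiplying germ cells blank at this age, so labeled soma does not validate your zeros. Stain stage-matched larvae for Vasa and phospho-histone H3, which needs no uptake, amplifying the latter with tyramide. Count nucleus-wide signal as positive, including prophase. Expect very roughly half of wild-type germ cells to score, enough to reveal a reduction. Rank lines by percent positive relative to their siblings. Labs report mixed EdU results, so check yours by counting germ cells from days 8 to 14. Growth without labeling means assay failure.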